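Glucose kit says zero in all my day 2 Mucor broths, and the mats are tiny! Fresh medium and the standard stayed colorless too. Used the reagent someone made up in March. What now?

The March reagent has most likely gone off. Since the standard and fresh medium also stayed colorless, the assay failed, and those zeros tell you nothing about your broths. Reconstituted glucose oxidase/peroxidase reagent typically lasts only weeks to a few months in the fridge.

First, spin or filter about 1 mL of each broth and freeze it at -20 °C, so the fungus can't keep consuming the glucose. Then make fresh reagent and test just a water blank, the standard and diluted fresh medium.

- If the standard and medium both develop color, rerun the broths. Medium with 2% glucose usually needs diluting 20 to 500 times, depending on the kit's range, so try two dilutions.
- If only the medium develops color, make a new standard. Let freshly dissolved glucose stand for a few hours so its two forms equilibrate.
- If both stay colorless, check that the chromogen was added and the incubation was right, then try a new kit. Also check the kit type, because hexokinase assays read at 340 nm never show visible color.

For an answer today without a working kit, urine glucose strips give a rough reading. A DNS assay also works if glucose is the main reducing sugar.

The tiny mats are a separate question, and so little biomass is unlikely to have used up a normal glucose supply. Mucor usually grows well by day 2, so I would suspect a sparse or old inoculum first, followed by temperature or a mistake in the medium. Give the flasks another day, check the incubator and broth pH, and put some of the same inoculum on PDA or malt agar. Poor growth there points to the inoculum, while vigorous growth points to the broth. If you restart, use spores from a 5 to 7 day plate at about 100,000 per mL, in shallow broth at around 25 °C and pH 5 to 6.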